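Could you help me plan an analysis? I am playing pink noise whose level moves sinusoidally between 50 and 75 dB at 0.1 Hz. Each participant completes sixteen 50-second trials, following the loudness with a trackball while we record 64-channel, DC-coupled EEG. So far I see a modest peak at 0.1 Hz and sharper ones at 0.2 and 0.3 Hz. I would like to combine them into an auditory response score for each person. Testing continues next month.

Please leave the two sharper peaks out for now. Tracking loudness can produce activity at exactly those frequencies while hardly altering 0.1 Hz, so your combined score might mostly describe the trackball task.

Your priority next month is to add trials with identical noise and no rating. Compare the two conditions at each frequency separately. A harmonic earns a place only if it remains during passive listening, and its value should come from those trials. For anyone without passive data, present the harmonics separately as possibly task-related and regard the fundamental as tentative.

Next, find out whether your modest peak is a slow oscillation at all. Each rise in level can evoke a deflection lasting roughly half a second to two seconds, and a train of these also yields power at 0.1 Hz. Keep any high-pass filter at 0.02 Hz or below, use an average reference, and examine Cz and its neighbors.

Clean both conditions alike. Call the trial s0 and its 0.5-second moving average s1. Run a 2-second median filter over s1, followed by a Gaussian with a 1-second full width at half maximum, and call that s2. Carry forward s0 − s1 + s2. You can tune the windows to your deflections, provided they stay much shorter than a cycle.

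Then Fourier transform each complete trial and average the log power, L, over trials. Your unpadded resolution is 0.02 Hz, so each person's score for that cluster is L(0.10) − [L(0.08) + L(0.12)]/2. Also take the trial phases φ at 0.1 Hz and calculate their coherence, |mean(exp(iφ))|.

Test the scores against zero across participants, and test coherence against simulations with the same number of random phases. With sound, nothing dependable may remain after cleaning. If either test fails, report that and do not fall back on the harmonics.

The evidence here is still narrow, so let your own control show whether rating affects your fundamental. Even a reliable score would not be a validated measure of hearing sensitivity.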